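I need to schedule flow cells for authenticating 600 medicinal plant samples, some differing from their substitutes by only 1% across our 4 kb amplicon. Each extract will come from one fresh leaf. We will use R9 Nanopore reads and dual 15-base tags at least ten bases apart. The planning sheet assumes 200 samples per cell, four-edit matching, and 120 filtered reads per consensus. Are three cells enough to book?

Degraded DNA is the usual anxiety with herbal material, but fresh leaves should supply long templates.

What bothers me is a capacity estimate that depends on accepting marginal identifications. That makes usable output look larger than it is, since some observations are credited to the wrong source. Combining them can then distort the very answer that the extra numbers were meant to secure.

Here the 120 reads may include other herbs from the pool. Four edits can yield about 2% consensus error, probably through such crossover, whereas two yields about 0.2%. Three cells could leave me with errors larger than the differences I must recognise, and no time reserved for repeats.

Good tag spacing and consensus calling do not justify budgeting on loose matches. I will require both indexes at two edits, which may leave only about 40 reads per sample, with many below the minimum of 30. Reaching 100 or more means provisionally booking eight or nine cells. On the first, I will include a few deeply covered plants with independent references, subsample them to find where accuracy stops improving, and adjust the remaining bookings to that depth.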